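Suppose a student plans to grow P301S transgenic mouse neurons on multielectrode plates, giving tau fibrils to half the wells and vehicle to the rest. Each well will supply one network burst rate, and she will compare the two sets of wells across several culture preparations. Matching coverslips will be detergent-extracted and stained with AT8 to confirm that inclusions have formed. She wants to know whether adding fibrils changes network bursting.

**1. When can extracted AT8 lead to a poor choice of controls?**

Trouble arises when inclusion-free cells inside a seeded culture are presumed healthy. Extraction erases diffuse and punctate AT8 that those cells may carry, so two affected groups could end up being compared. Findings are not uniform across labs, and anyone using such neighbours should first check their staining and function against unseeded neurons.

**2. Does that concern apply to her design?**

No. She compares whole seeded wells with separate vehicle wells. Every neuron exposed to fibrils belongs to the treated group, whatever its staining. The coverslips only have to show that seeding produced insoluble inclusions, and extracted AT8 does that well.

**3. How should she proceed?**

She should process both sets of coverslips identically and confirm seed-induced inclusions. She should then apply one burst definition to every well and estimate the seeded-minus-vehicle difference, treating preparations as replicates. Seeding does not always alter network activity, so either outcome is plausible. She should keep her extraction protocol and run the comparison as designed.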